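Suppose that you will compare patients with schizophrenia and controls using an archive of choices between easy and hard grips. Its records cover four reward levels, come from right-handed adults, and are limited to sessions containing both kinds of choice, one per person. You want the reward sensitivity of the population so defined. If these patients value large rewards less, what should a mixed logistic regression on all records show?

A group curve blends individuals, and a blend understates an effect when some members don't respond at all. In effort tasks, people who invariably choose hard can be overrepresented among patients, raising their low-reward rate and concealing a high-reward deficit. Findings differ between labs, so one checks whether a sample contains such people.

Here the entry rule answers that question. Every record includes an easy choice, so nobody is an always-hard responder. Fit the usual model to all records, with group, reward, their interaction, and participant intercepts and slopes. Given enough participants, expect a shallower patient slope, with fewer hard choices at high reward.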